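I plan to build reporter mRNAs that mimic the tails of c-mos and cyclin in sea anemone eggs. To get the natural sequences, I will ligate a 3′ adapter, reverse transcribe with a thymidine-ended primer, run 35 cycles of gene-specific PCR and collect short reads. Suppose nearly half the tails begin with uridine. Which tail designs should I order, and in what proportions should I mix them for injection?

Hold the order until a second method supports that first base. For these mRNAs, amplicons show uridine about as often as adenosine at the start of the tail. Ribodepleted RNA-seq shows roughly a tenth as much, and direct RNA sequencing shows no enrichment at either end. A half-and-half mixture would probably be a poor copy of what the egg contains.

Obtain an independently prepared ribodepleted library from eggs at the same stage, made without adapter-anchored, gene-specific PCR. For each transcript, collect reads crossing from the UTR into the tail and check the boundary against the genome. Divide the number with uridine at the first tail position by the number reaching that position. A few dozen reads will separate nearly half from a few percent. Sequencing your amplicons more deeply cannot do this job, since the extra reads come from the same preparation.

Even RNA-seq and direct sequencing can differ sharply on frequency, so neither supplies an exact mixing ratio. Order a uridine-bearing mimic only if the methods agree on its position and rough abundance. Otherwise, start with plain poly(A).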